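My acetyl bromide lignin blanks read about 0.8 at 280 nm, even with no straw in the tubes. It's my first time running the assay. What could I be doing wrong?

My first suspect is the cuvette or plate. Ordinary plastic and glass absorb strongly at 280 nm, so use quartz, or a UV-transparent plate that tolerates acetic acid. A reagent blank does have some absorbance of its own, but 0.8 is worth tracking down.

The quickest check is to zero on air and read water, your glacial acetic acid, and then a complete blank in the same vessel. If water reads high, it's the vessel. If the acetic acid does, try a fresh bottle of analytical grade. If only the complete blank is high, the cause is in the digestion tubes or the other reagents.

Of those, I'd check the tubes first. Hot acetyl bromide can leach UV-absorbing material from plastics and rubber cap liners, so use glass with PTFE-lined caps and dispense with glass. Make sure everything is dry and free of acetone, which absorbs strongly near 280 nm and is easily left behind after rinsing. Next, suspect old acetyl bromide, especially if it is distinctly yellow or orange. Prepare 25% by volume in glacial acetic acid on the day, working in a fume hood because it is corrosive and reacts violently with water.

Also check that you added the hydroxylamine, since it removes polybromide species that absorb at this wavelength. Make it fresh and add it after the sodium hydroxide, in your protocol's proportions. Confirm that you made the final dilution with acetic acid too, as missing it concentrates the background.

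For the next attempt, run only blanks, comparing your current setup with clean glass and fresh reagents. Digestion at 50 °C for two hours is a common choice. Once duplicates are low and agree, add about 5 mg of dry, extracted straw, zero against a blank carried through the whole procedure, and dilute samples and blank equally to keep readings below about 1. If the background persists, borrow acetyl bromide from a lab where the assay works.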